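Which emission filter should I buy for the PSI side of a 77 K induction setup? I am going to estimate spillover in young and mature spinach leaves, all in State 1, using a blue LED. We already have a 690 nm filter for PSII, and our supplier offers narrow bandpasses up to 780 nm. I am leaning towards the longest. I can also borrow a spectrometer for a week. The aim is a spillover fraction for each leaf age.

Borrow the spectrometer before you order. In spinach under these conditions, Fv/Fm falls until about 750 nm and then turns upward, so the longest filter would raise your apparent spillover. A PSII emission tail extending past the PSI band might explain this, or PSI's own Fv/Fm might vary with wavelength. The trough is therefore a sensible first choice, though it does not prove that the channel is the purest.

For each leaf age, record Fo and Fm at 690 nm and at 730, 740, 750, 760, 770 and 780 nm. Work out R = (Fm − Fo)/Fm and find where it is smallest.

At that wavelength, the spillover fraction is (R/R690 − γ)/(1 − γ), where γ is the part of Fm emitted directly by PSII. Tabulate it for γ between 0 and 0.20, which is a working range at 760 nm and not a ceiling. The effect is large: by this formula, a ratio of 0.40 becomes 0.25 when γ is 0.20.

Using one γ throughout always preserves the order of your samples, so test any age difference with unequal values too. Buy the filter nearest the minimum in your scan.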